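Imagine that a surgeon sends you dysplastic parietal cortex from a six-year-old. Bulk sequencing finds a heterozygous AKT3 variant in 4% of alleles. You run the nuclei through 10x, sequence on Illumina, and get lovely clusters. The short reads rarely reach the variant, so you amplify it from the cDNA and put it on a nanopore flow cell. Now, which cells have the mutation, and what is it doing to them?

Your instinct is to match cell barcodes and take a consensus. Do that, and call it the permissive set, but work out what you expect first. The mutant fraction should be about 2 × allele fraction × mean(1 − 0.5^n), where n counts molecules per genotyped nucleus. Here, that means 4% to 8%. You can get several times more, however careful your consensus. Chimeras and misread tags might be why, though that is untested.

So ask for a second witness. List the barcode and UMI pairs Illumina saw for AKT3, keep only nanopore molecules on that list, and genotype again. This strict set alone tells you which cell types to count as carriers. Its error rate is unknown, and a cluster with few calls stays unresolved.

You have thrown away real molecules, of course. So within the carrier types, return to permissive calls for differential expression, checking that strict calls point the same way.

And if some microglia are still mutant? Labs disagree about that lineage. Look at DNA, ideally from single nuclei, before you delete them.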